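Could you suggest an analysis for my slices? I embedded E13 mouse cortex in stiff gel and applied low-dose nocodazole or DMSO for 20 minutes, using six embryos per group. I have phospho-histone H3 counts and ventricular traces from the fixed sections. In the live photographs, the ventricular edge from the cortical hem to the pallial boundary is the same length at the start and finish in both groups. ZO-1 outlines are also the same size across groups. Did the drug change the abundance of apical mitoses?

You can compare mitoses per 100 μm directly.

With this drug, I first ask whether the tissue has spread. Losing microtubules can thin the cerebral wall and lengthen its apical surface about 1.2–1.3-fold. That takes roughly 20% off the density even if every mitotic cell stays put, so the treated density has to be multiplied by the measured expansion. However, your photographs show an unchanged length, and your ZO-1 outlines give no sign of spreading across the section plane. Your multiplier is 1.

Here is how I would proceed.

1. Code the images so that the scorer cannot tell which treatment was used, and choose sections of equal thickness from comparable cortical levels.
2. Check that one rule was used throughout to decide whether a phospho-histone H3-positive cell is apical.
3. Make sure each trace follows the curve of the ventricle over exactly the stretch that was counted.
4. Sum the counts and lengths for each embryo, then calculate density = 100 × count / length in μm.
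5. Plot the six values per group and estimate the difference with a confidence interval, allowing for litter if you used several.
6. Report the length and endfoot observations beside the densities, so readers can see that the denominator was stable.

A clear difference can then be read as a change in the abundance of apical mitoses. It will not identify the mechanism, because nocodazole can both hinder nuclei from reaching the surface and delay their exit from mitosis. Those effects could even cancel, and separating them takes live tracking.

Reports of spreading are mixed between laboratories, so keep taking the paired photographs. Check them again whenever you alter the dose, exposure time or gel.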